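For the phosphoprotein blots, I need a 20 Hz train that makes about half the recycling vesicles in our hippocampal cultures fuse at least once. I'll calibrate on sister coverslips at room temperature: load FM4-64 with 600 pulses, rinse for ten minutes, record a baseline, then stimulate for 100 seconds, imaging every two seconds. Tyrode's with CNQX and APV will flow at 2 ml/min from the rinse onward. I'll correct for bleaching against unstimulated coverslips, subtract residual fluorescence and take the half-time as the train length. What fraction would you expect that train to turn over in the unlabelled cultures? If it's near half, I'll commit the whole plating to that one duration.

Your camera reports when dye leaves a bouton, and several things lie between fusion and that loss. After a vesicle opens, FM4-64 has to come out of the membrane or spread into the surrounding surface, then escape the cleft and wash away. Until it does, it still fluoresces. Clearance takes seconds, and some dye can be taken back up by endocytosis, so a vesicle may fuse once yet need another round to empty. Labs have reported mixed results on whether dye is retained this way. Flow at 2 ml/min clears the bath but cannot remove the membrane step.

The other worries are better covered. CNQX and APV suppress recurrent activity during the rinse and train, 600 pulses should label most of the recycling pool, and the unstimulated coverslips account for bleaching. Subtracting the residual removes dye that never leaves, but does nothing about dye that leaves late.

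Delay and recapture both make destaining trail first fusion, so your half-time will tend to give too long a train. How much depends on kinetics you haven't measured. For illustration, with roughly exponential turnover and a true half-time of ten seconds, a measured half-time of fifteen seconds would turn over about 65 percent, and twenty seconds would give 75 percent. I would therefore expect more than half, plausibly by that sort of margin, but the FM curve alone cannot supply the fraction.

Don't commit the plating on that half-time. Calibrate instead on a few sister coverslips expressing synaptophysin-pHluorin, with bafilomycin applied acutely, at the same temperature and in the same buffer as the blots. Each vesicle brightens on its first fusion and stays bright because it cannot reacidify, so nothing has to wash away and repeat fusions aren't counted twice. Stimulate at 20 Hz to a plateau, allow for the baseline drift in bafilomycin, and read off the time to half that plateau. If it matches the FM estimate, keep that duration, and if it is shorter, use the pHluorin time for the whole plating. Should these cultures be too old to transduce, calibrate on the next batch before committing.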